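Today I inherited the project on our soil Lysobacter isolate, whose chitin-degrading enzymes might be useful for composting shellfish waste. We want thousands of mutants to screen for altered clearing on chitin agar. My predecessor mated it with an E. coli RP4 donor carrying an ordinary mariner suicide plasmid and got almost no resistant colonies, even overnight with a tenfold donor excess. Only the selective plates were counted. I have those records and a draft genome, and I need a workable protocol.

Nearly empty plates cannot tell me whether DNA failed to arrive or the recipients died. This plasmid gives no entry exclusion, so piling on donors could kill more cells through repeated mating, which is called lethal zygosis.

My main change will be to express RP4 trbK from the transferred DNA, using a promoter and ribosome-binding site that work in Lysobacter. A copy left in the donor cannot protect recipients. Inside the transposon is the tested position, although the gene will persist and could affect fitness. I will also look for restriction systems and CRISPR spacers in the genome and remove their targets from the vector, since destroyed DNA makes no TrbK.

I will run both plasmids in triplicate at 1:1 and 10:1, with identical recipient input and the same overnight incubation. After counterselecting donors, I will count total and edited recipients. Survival is the total divided by that of a donor-free control. If it falls with donor excess and recovers with trbK, I have my explanation. Protection in this isolate is unknown, so persistent losses will mean trying fewer donors or less time. Once survival is secure, I will tune transposase expression and count unique insertions.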